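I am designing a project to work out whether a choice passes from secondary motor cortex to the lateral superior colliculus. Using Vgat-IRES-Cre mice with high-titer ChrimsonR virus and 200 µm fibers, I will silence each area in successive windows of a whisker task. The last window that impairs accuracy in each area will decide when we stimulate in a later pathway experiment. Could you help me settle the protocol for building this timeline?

Each point on your timeline arises when light excites GABAergic cells, those cells inhibit their neighbors, and the missing activity alters a choice. You file the result under the time of the light, but the mouse experiences the time of the inhibition.

In secondary motor cortex, fast trains make inhibition end later than the light. An early window can then inherit a deficit from the next one, distorting the apparent order of the two areas and misdirecting your pathway experiment. A shared slow rate fails too, because it only partly silences the colliculus.

Give cortex 10 Hz, which already stops local firing entirely, and give colliculus 20 Hz. For both, wait at least two months after injection and use 2 ms pulses at 635 nm, with 2 mW at the patch cable tip.

If your expression or optics end up different, compare window-length trains at 5, 10, 20 and 40 Hz with interleaved unlit trials in awake optrode recordings, leaving out light-excited neurons. Build the timeline with each area's lowest rate that abolishes firing and lets it return promptly.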